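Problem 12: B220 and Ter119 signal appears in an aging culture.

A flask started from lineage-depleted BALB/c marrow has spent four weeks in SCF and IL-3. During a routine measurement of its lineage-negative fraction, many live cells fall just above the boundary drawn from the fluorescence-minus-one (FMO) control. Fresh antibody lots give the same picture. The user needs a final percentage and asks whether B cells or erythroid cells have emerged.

Suspect mast cells, which usually dominate by this age and pick up antibodies nonspecifically. The FMO omits those antibodies and therefore sets the threshold too low. If mast cells make up 70% and half cross it, you lose 35 percentage points of lineage-negative cells.

Restain, adding titrated heparin to the Fc block in all tubes to reduce binding. Include a control containing your whole panel, with each lineage reagent swapped for its isotype at the same concentration and with the same fluorochrome. Set the threshold above that control's dim population, even if you have no heparin. Verify that fresh marrow positives still exceed it.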